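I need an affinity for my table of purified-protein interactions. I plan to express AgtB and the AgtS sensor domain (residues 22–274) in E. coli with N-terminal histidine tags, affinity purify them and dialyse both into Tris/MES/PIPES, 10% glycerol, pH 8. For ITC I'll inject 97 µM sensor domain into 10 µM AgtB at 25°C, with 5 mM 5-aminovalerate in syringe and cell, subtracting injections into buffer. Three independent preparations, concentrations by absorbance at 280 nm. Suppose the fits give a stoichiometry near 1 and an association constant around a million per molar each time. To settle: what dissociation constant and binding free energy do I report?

A histidine tag blocking the interface would be a concern if binding were absent, but reproducible binding with a stoichiometry near 1 shows that the contact surfaces are accessible. With 10 µM AgtB in the cell, the c value is about 10, adequate for fitting the affinity.

The dissociation constant is 1/Ka, or 10⁻⁶ M. At 298 K and a 1 M standard state, ΔG° = −RT ln Ka = −2.48 kJ/mol × 13.8.

I will report Kd ≈ 1 µM and ΔG° ≈ −34 kJ/mol (−8.2 kcal/mol), with standard deviations across the three preparations, for 1:1 binding of the His-tagged proteins at 25°C and pH 8 in 5 mM 5-aminovalerate.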